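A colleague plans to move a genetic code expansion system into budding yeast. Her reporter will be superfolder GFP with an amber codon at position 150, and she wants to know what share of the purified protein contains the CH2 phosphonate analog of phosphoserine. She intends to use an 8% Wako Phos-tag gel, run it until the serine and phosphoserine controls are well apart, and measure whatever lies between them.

Bands on these gels form as interaction with Phos-tag holds proteins back. When this reporter comes from E. coli or HEK293 cells, the analog form is held back far more than either control and resolves while they still travel together. Her window between the controls would miss it. For yeast, she should start with a short run, about 100–120 minutes at 25 mA, and check the band positions against serine, phosphoserine and analog standards from E. coli. She should then report the high band matching the analog standard as upper / (upper + lower).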